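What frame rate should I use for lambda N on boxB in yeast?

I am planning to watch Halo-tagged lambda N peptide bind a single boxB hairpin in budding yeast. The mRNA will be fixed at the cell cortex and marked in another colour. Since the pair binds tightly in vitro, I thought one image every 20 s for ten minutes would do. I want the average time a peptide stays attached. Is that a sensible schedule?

Best answer: Measure before choosing, because tight binders can leave quickly. Tandem PP7 coat protein averages roughly 3.6 s on one loop of anchored mRNA in U-2 OS cells, and your schedule would miss most visits that short. Your pair may differ.

Label sparsely, pilot 100 ms exposures, and go faster unless visits span several frames. Extract on-times while confirming the RNA remains visible. Then vary laser power and try a weaker hairpin. If only the hairpin changes dwell, report approximate residence time. If stronger illumination shortens it, dim the laser and report a lower bound.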